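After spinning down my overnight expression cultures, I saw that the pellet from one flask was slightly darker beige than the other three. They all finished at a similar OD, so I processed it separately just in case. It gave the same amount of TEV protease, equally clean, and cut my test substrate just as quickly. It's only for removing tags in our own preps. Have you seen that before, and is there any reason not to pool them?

Go ahead and pool them. Slight differences in pellet colour are common between E. coli flasks, and usually reflect small variations in aeration, time in stationary phase, carried-over medium or how tightly the cells packed. You have already checked what matters, and with matching yield, purity and cleavage rate, there is no need for further tests on an enzyme used for routine tag removal.

Once it is combined, I'd handle it as one ordinary batch:

- Store it at about 1 to 2 mg/mL in your usual buffer with 1 mM DTT or 0.5 mM TCEP, since the catalytic cysteine needs to stay reduced. TEV can precipitate if you concentrate it much further.

- Add 10 to 20% glycerol and flash-freeze aliquots sized for one prep, then keep them at −80 °C. A working tube in 50% glycerol at −20 °C is handy if you use it often.

- Start digests at about 1 mg of protease per 50 to 100 mg of fusion protein, overnight at 4 °C, and use more for poorly accessible sites.

It is worth freezing a little of your test substrate alongside it. If a future fusion refuses to cut, that control will quickly tell you whether the enzyme or the new construct is responsible.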